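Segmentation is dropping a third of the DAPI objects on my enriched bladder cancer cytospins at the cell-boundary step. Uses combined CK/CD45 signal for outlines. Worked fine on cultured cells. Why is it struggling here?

Most likely those nuclei have too little CK or CD45 to outline. Cultured cells are uniformly bright, whereas enriched samples contain bare nuclei and dim cells. Overlay about 50 rejected objects on the raw channels and brightfield:

1. Nuclei without cytoplasm have no cell boundary to find, and can be the largest background class in size-sorted, leukocyte-depleted blood. Next time, check with concanavalin A before fixation, expecting lectin-positive, antibody-negative nuclei. If handling increases their number, process sooner and spin more gently, around 500 rpm for five minutes.
2. Lobed nuclei with faint CD45 suggest granulocytes. Normalize each channel before combining, and add CD66b or CD15 next time.
3. Visible but touching outlines suggest crowding. Use a nucleus-seeded watershed or load fewer cells.

For existing images, segment on DAPI and measure markers after expanding each nucleus by 2 to 3 µm. Count probable bare nuclei separately and keep other double negatives as an unclassified category, since dropping them inflates purity and could hide CK-low tumor cells.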